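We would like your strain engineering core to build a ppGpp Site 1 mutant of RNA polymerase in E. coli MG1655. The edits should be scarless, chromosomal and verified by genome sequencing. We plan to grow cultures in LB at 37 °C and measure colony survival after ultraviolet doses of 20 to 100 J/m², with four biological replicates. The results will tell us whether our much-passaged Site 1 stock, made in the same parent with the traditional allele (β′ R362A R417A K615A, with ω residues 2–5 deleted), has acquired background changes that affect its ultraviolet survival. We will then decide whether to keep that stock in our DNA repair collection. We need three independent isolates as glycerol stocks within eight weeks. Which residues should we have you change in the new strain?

What does the new strain have to tell me? It must show whether your old stock still behaves as its intended genotype should. The two therefore need to differ only in whatever has accumulated during passage.

Could the traditional allele be a poor choice? It may do more than prevent ppGpp binding. Shortening ω could affect its production or its association with polymerase, and because rpoZ lies just upstream of spoT, the deletion might influence ppGpp metabolism. Those risks would matter if you were attributing a phenotype to Site 1 itself. Here, any such effects would be shared by the old and new strains.

Would a smaller set of substitutions be cleaner anyway? Not for this comparison. If survival differed, I couldn't tell whether the cause was the background or the new allele, and you might discard a sound stock.

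Could the same residues still give a mismatched strain? They could if the old stock carries a linked marker, a scar or different codons, particularly around rpoZ. You haven't said how it was built, so I can't exclude that, and such a difference could be mistaken for a change acquired during passage.

What if the rebuild picks up mutations of its own? Three independent, genome-sequenced isolates address that, and the shared parent removes the main source of strain differences. Site 1 mutants also grow well in LB, so I don't expect strong selection for suppressors during construction.

Does it matter if the allele has little ultraviolet phenotype by itself? No, because you are looking for a departure from the fresh mutant, whatever its survival, and your dose range should expose a substantial shift in either direction.

So which residues would I order? I would request exactly the traditional set: β′ R362A, R417A and K615A in rpoC, with ω residues 2–5 deleted in rpoZ. My one precaution is to sequence the old stock at the outset, so that we can match its codons and identify any construction remnants. I am confident this is the right comparator, and I expect the three isolates to agree, although whether the old stock matches them remains open.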